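## Where lamellocyte screens go wrong

In Drosophila larvae, dismissing Tep4-Gal4 as a progenitor driver overlooks an effective tool for lamellocyte RNAi. It is also active in lamellocytes, where it drives stronger reporter expression than atilla-Gal4. Tep4-Gal4 RNAi largely removes Frl and WAVE from these cells, while neighboring plasmatocytes keep their Frl.

Borrowing positive controls from plasmatocytes is also unsafe. WAVE or Arp2/3 knockdown deforms plasmatocytes but leaves lamellocytes looking normal, so a working screen can look like a failure. Knockdown of frl, Rac2 or Cdc42 makes lamellocytes stellate and lowers their circularity.

## What to do

1. Cross Tep4-Gal4 at 25°C to at least two RNAi lines per gene. Include luciferase (BDSC 31603) and frl (VDRC 34412) RNAi as negative and positive controls.
2. After 48 hours, replace the parents with 5–8 female and 3–5 male Leptopilina boulardi wasps for two days to induce lamellocytes.
3. Bleed wandering third-instar larvae with melanized injection sites into Schneider's medium with 10% FBS.
4. Spread cells for one hour at 25°C on coverslips coated with 0.5 mg/ml concanavalin A.
5. Fix for 15 minutes in 4% paraformaldehyde, rinse briefly in PBS with 0.1% Triton X-100, then wash three times in PBS.
6. Stain with anti-Atilla (1:100) for two hours, then secondary antibody (1:1000) and phalloidin (1:100) for one hour. Stain for your target where possible.
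7. Measure circularity (4π × area/perimeter²) across three biological replicates.

## Why it works

The driver's early start in progenitors may give existing protein longer to decay, or its activity in mature lamellocytes may suffice. The approach works either way. The normal shape after WAVE or Arp2/3 RNAi does not reflect failed knockdown: WAVE is depleted, and the Arp2/3 inhibitor CK-666 also leaves lamellocytes looking normal.

## Check and limits

If your system differs, run frl and luciferase RNAi with Tep4-Gal4 and your usual driver, comparing circularity and Frl staining at matched spreading times. Use whichever works, and troubleshoot the RNAi line and assay if neither does.

This guidance covers spread larval lamellocytes induced by L. boulardi G486, using Tep4-Gal4 stock BDSC 76750. Knockdown has not been compared between drivers, so atilla-Gal4 or msn-Gal4 might work equally well. Don't assume other wasps will substitute: L. heterotoma venom destroys lamellocytes. Effects of this RNAi on encapsulation are untested. In plasmatocytes, WAVE and Arp2/3 remain valid shape controls.

By default, drive lamellocyte RNAi with Tep4-Gal4 and validate shape screens with frl, Rac2 or Cdc42 RNAi.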